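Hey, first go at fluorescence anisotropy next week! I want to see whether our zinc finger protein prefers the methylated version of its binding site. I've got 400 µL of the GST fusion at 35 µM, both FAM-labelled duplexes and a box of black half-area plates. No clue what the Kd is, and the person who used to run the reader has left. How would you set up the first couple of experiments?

Use the first session to set up the reader with DNA alone, then run a wide protein titration against both duplexes. You have plenty of protein for this.

1. Start with 20 mM HEPES pH 7.5, 150 mM NaCl, 0.5 mM TCEP, 10 µM zinc sulfate and 0.01% Tween 20. Leave out EDTA, which strips zinc.

2. Select polarization mode with excitation near 485 nm and emission near 525 nm. Read 50 µL of buffer and of each duplex at 1, 2, 5 and 10 nM. Choose the lowest concentration giving about ten times the blank intensity and replicates within roughly 5 mP.

3. Set the focal height and gain, leaving room below saturation. Calibrate the G factor with free fluorescein, conventionally about 27 mP, and save the protocol. Your duplexes should read higher.

4. For the binding experiment, spin the protein and make 16 twofold dilutions starting at 10 µM. Mix 25 µL of each with 25 µL of probe at twice its final concentration, giving 5 µM down to 0.15 nM protein. Duplicates for both probes use about 70 µL of stock, including pipetting excess. Include probe-only, buffer-only and protein-only wells.

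5. Spin the plate, incubate for 30 minutes in the dark and read. Read again at an hour to confirm equilibrium.

6. Fit anisotropy against protein concentration. The unmethylated Kd divided by the methylated Kd gives the fold preference. Repeat around the midpoints on separate days.

If the Kd is near or below the probe concentration, use less probe and a quadratic fit, or raise the salt, since very tight binding can hide a preference. If binding barely appears, try 50 mM NaCl. Check total intensity too, because a change on binding can bias the fit.

Once you have curves, test GST alone and an unrelated duplex for specificity. GST dimerizes, so report apparent Kd values and confirm any important difference with the tag removed.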